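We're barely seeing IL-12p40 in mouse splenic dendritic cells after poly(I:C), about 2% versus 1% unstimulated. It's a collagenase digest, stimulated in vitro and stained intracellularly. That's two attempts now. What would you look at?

My first suspect is the stimulus combined with the gate. Poly(I:C) alone is a fairly weak IL-12p40 inducer in splenic DCs in vitro, and TLR3 is concentrated in cDC1s, which are only about a fifth to a third of conventional DCs. A modest response can disappear in a total CD11c gate. Reanalyse your existing files on XCR1 or CD8α positive cells within the live CD11c high, MHC II positive population, if you have those markers.

Next time, run CpG-B at about 1 µM or R848 at 1 µg/mL alongside as a positive control. If that works, your cells and staining are fine. Then try high molecular weight poly(I:C) at 10, 25 and 50 µg/mL, heated and reannealed according to the supplier's instructions.

Brefeldin timing comes next. Added at the start, it can blunt a response that depends on uptake and secreted type I interferon. I'd add it at 5 µg/mL after 2 hours and harvest at 6 to 7 hours, with a second set given it at 4 hours and harvested at 8 to 10. Avoid overnight culture, because cDC1s die quickly.

If the positive control also fails, look at the cells and the stain. Keep the digest to 20 to 30 minutes at 37 °C with about 1 mg/mL collagenase D plus DNase I, finish with EDTA, and check cDC1 viability after culture as well as before. Use Fc block and an anti-p40 clone such as C15.6 or C17.8, staining in perm buffer. Measuring p40 by ELISA in parallel wells without brefeldin will separate poor staining from poor production.

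If poly(I:C) remains weak, add anti-CD40 or IFN-γ, including controls with each alone, or use CpG if you simply need IL-12 positive DCs. If the question is specifically about poly(I:C), it generally works better in vivo. Inject 50 to 100 µg, take spleens 2 to 3 hours later, and keep brefeldin present during the digest and a 3 to 4 hour culture.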